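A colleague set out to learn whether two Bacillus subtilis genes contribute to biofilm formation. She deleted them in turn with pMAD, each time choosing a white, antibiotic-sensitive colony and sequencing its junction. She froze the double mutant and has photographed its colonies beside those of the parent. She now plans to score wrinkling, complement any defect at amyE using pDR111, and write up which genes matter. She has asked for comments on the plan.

Scoring these photographs now could wrongly dismiss a gene as unimportant. Clones can acquire a copy of the target elsewhere during pMAD construction, even when the parent has only one. Junction sequencing sees just the native locus, and color and sensitivity follow just the vector markers. A displaced copy could escape them all and, if expressed, restore some or all of the wrinkling.

She should regard the frozen stock as provisional and proceed as follows.

1. Colony-purify several independent candidates and prepare DNA from each.
2. Confirm each deletion with primers outside its homology arms.
3. Confirm plasmid loss by PCR for the backbone.
4. Most importantly, test for each gene with two primers lying entirely inside its deleted sequence. Avoid the arms, retained coding ends and regions shared with paralogs. This reaction detects the segment wherever it sits.
5. Include parental DNA as a positive control and a no-template reaction as a negative control. Amplify an unrelated locus from the same candidate DNA, since a failed preparation also gives an empty lane.
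6. Accept candidates with no internal product and correct controls. A product suggests a displaced copy, mixed culture or contamination. Restreak, retest with fresh DNA and discard persistent positives.
7. Apply these checks after each deletion, and reconfirm both deletions in the final strain. Then repeat the biofilm assay with verified clones.
8. After any complementation at amyE, check insert size, backbone absence and the neighboring ldh locus by PCR, because pDR111 integration can remove about 250 base pairs there.

The evidence for displaced copies is a brief observation that establishes no frequency, mechanism or expression, so her strain may well be sound. The internal PCR is a cheap way to check, though it excludes only the segment amplified. She can skip it if adequately deep genome sequencing shows no reads from either deleted region.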